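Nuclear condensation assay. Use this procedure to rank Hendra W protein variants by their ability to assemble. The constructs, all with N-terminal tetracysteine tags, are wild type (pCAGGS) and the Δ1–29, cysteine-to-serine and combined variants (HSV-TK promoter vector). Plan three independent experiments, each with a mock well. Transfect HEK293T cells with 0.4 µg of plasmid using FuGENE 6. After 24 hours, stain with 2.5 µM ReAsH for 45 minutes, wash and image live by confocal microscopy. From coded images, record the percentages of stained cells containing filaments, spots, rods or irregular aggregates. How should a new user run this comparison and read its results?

Move all four constructs into the same vector before ranking them, because the present design cannot separate assembly ability from expression level. Then transfect, stain and score as described, using the mock well to set the staining threshold. Check expression by western blot, record total nuclear ReAsH intensity for each cell, and compare the percentage showing each structure among cells of similar intensity across the three experiments.

The reason is that condensation depends steeply on concentration, often appearing only above a threshold. The CAG promoter in pCAGGS is very strong in HEK293T cells, whereas HSV-TK is weak, so the same 0.4 µg of DNA could give roughly tenfold or greater differences in protein. A fully competent variant could therefore look diffuse simply because it is scarce, which is exactly how an assembly defect would look. Coding images and counting only stained cells do not correct this.

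The three HSV-TK variants can be compared with one another if their levels are similar. Call a variant defective only when it assembles less than wild type at matched expression.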